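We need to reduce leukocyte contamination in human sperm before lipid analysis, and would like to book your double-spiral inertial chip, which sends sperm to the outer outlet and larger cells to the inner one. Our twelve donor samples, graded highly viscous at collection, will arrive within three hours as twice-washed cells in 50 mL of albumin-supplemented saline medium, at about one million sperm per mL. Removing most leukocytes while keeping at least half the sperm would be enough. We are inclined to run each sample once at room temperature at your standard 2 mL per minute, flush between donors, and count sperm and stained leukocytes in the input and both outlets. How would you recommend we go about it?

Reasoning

The viscosity grade is the first thing to consider, because inertial sorting depends on the balance between lift and the secondary flow around the bends, and a thick or elastic fluid shifts where cells settle in the stream. However, that grade describes the original seminal plasma. Even if each wash left a tenth of the fluid behind, a 3 mL ejaculate would contribute only 0.03 mL to your 50 mL, or less than a tenth of a percent. The chip will effectively see saline with albumin, so there is no reason to alter the flow rate.

Crowding could also blur the separation if cells jostled each other out of position. A sperm occupies a few tens of cubic micrometres, so a million per mL fill only a few thousandths of a percent of the liquid. They sit about 100 µm apart on average, roughly twice their own length, which leaves little opportunity for interference.

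Swimming is similarly unimportant. Sperm manage around 50 µm per second and pass through a chip like this in about a second or so, while the secondary flow carries them sideways at millimetres per second or more. Their elongated shape does make them focus less tightly than round cells, so some will probably reach the inner outlet, but your target allows for losing up to half.

That leaves settling in the feed. At 2 mL per minute, each sample takes 25 minutes, during which leukocytes sinking at a few micrometres per second fall several millimetres. Sperm sink more slowly, so anything left behind would tend to be enriched in the cells you want removed. Your counts of the input and both outlets will also show any appreciable loss.

I am fairly confident that one pass will meet your goal. Go ahead as you propose, running each sample once at room temperature at 2 mL per minute, flushing between donors and counting all three fractions.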